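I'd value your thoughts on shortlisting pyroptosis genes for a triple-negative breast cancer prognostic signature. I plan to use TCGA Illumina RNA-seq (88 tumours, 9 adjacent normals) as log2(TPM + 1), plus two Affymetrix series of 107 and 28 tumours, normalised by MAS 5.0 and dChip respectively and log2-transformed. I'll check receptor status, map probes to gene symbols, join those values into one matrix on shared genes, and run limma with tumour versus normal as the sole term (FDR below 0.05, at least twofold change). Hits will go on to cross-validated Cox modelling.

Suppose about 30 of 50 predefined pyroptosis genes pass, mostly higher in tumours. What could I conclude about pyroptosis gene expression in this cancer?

At first sight, 30 of 50 genes passing, mostly upwards, suggests that pyroptosis genes are broadly overexpressed in these tumours. But I keep coming back to where the normals come from. All nine are RNA-seq, whereas 135 of your 223 tumours, about 60%, are arrays, and nothing in the model accounts for source.

Could that difference be large enough to matter? As a rough guide, a moderately expressed gene sits at 3 to 6 in log2(TPM + 1), but at 7 to 11 on log2 MAS 5.0 or dChip scales. A four-unit offset in 60% of the tumours raises their mean by about 2.4 units. That is an apparent fivefold increase with no biology behind it, well past your twofold cutoff and in exactly the direction you describe. The offset also inflates the variance, but many genes could still pass. I'd expect a PCA to separate samples by source, and randomly chosen genes to look upregulated too.

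I would instead compare the 88 TCGA tumours with their nine normals, using counts in limma-voom and accounting for pairing where it exists. The arrays contain no normals, so they are better kept for testing the prognostic score, standardised within each series, wherever outcomes are available. Cross-validating the Cox model won't repair the shortlist.

Some of these genes may truly be raised, but the pooled result can't tell you which. It would most likely reflect platform scale, and would support no conclusion about pyroptosis expression.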